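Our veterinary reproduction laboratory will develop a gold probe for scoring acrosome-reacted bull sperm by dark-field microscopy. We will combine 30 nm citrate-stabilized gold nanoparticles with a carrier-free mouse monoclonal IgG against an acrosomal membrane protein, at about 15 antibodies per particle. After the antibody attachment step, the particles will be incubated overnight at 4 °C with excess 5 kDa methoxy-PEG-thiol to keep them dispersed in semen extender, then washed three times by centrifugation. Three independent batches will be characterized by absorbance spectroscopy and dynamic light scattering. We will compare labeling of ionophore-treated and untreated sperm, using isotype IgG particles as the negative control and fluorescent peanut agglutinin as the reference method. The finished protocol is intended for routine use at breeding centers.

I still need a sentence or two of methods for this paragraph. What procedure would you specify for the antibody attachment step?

The overnight incubation with excess PEG-thiol constrains how the antibody should be attached. The customary method is passive adsorption at a pH slightly above the antibody's isoelectric point, but this leaves some molecules lying flat with many contacts and others held only loosely. Thiols bind gold strongly and can displace the loosely held ones, which would then be discarded in the three washes, although results differ between laboratories on whether backfilling removes much adsorbed antibody. Those remaining may be disproportionately flattened, partly unfolded or screened by the surrounding 5 kDa PEG. With only about 15 antibodies offered per particle, an appreciable share of particles could finish with no usable binding site.

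The proposed characterization would probably miss this. A particle carrying only PEG pellets along with the active ones, stays well dispersed, and gives a similar spectrum and hydrodynamic diameter. Three batches could therefore agree physically while labeling sperm weakly or unevenly. The isotype particles report only nonspecific binding, and peanut agglutinin would reveal undercounting without explaining it.

Competition from albumin or gelatin is not a concern, because the antibody is carrier-free. Nor is crowding likely, since 15 IgG molecules fit on a 30 nm sphere. What is needed is a sulfur anchor comparable to that of the backfill, on a tether long enough to hold the antibody at the outer surface of the PEG. Coupling through lysines can damage a binding site, but I expect little loss at a modest linker ratio. Although the extent of displacement would depend on the clone, I am fairly confident that tethering is the more reproducible choice for breeding centers.

I would specify the following: "Antibody will be exchanged into 100 mM sodium bicarbonate, pH 8.5, reacted overnight at 4 °C with a fivefold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, and freed of unreacted linker by repeated 50 kDa ultrafiltration into 2 mM borate, pH 8.5. The modified antibody will be mixed with the gold at about 15 molecules per particle for two hours at room temperature to form gold-sulfur bonds before methoxy-PEG-thiol is added."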